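An infection researcher would naturally assume that bacteria surviving a course of antibiotic can tolerate it. But when they live inside a piece of catheter under a mouse's skin, host tissue plugs the tube and probably shelters them. Split the tubing lengthwise before implanting it, and the same drug can work.

A microscopist makes a similar assumption on seeing no antibody signal in a worm larva. Yet the cuticle must be partly digested to admit antibody, and some strains, for unexplained reasons, take much longer than others. Both researchers risk describing the target's biology when they have really measured its accessibility.

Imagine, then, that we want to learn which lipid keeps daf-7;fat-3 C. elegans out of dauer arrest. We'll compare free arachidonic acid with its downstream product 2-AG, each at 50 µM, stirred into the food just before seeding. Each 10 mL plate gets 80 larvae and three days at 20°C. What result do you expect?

Notice that both candidates are offered externally and judged by an internal response. Like the drug and the antibody, each must get past something, here the animal's membranes, and whichever enters poorly will look inert.

The analogy can't say which that will be, but experience with this strain can. Expect 2-AG to reduce dauers and the free acid to do little. You will be tempted to conclude that supplying the precursor is useless. However, 50 µM methyl arachidonate does rescue, probably because the ester is more permeant. Our comparison could be ranking delivery.

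We can't slit a growing worm as we would a catheter, so we alter the supplement. Use the methyl ester for the arachidonate group, adding 5 µL of 100 mM stock in ethanol to each plate's bacteria, and match the solvent in the controls. Rescue won't identify the active molecule, because worms convert it into 2-AG and anandamide. If rescue fails, look for those products in washed worms by LC-MS/MS before accepting the negative.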